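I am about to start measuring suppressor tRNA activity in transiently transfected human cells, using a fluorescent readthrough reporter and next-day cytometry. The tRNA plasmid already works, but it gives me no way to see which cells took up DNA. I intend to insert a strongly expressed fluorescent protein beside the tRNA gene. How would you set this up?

Put the fluorescent protein on a separate plasmid, and keep the tRNA backbone free of Pol II cassettes. A strong one beside this Pol III gene, whether tandem or convergent, can shrink the responding population severalfold, to below 2% by 20 hours. Normal marker expression and bright responders can disguise that loss.

Next, compare the co-transfection with your existing plasmid at equal tRNA gene copies, balancing mass with promoterless DNA. Score the responding share of all live cells. The evidence is slim, so verify that this share holds up before committing.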